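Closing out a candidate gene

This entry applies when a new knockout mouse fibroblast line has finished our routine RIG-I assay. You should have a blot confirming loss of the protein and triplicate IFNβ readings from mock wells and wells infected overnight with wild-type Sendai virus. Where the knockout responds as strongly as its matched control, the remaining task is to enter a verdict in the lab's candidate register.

1. Enter "unresolved" initially, since this virus can give normal interferon despite a missing contributor.
2. Repeat beside our C- or V-deficient Sendai stocks under identical conditions, because these can expose partial losses.
3. Add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, so the verdict extends beyond Sendai.
4. Assay IL-6, early non-α4 IFNα transcripts and IRF3 dimers, because NF-κB or IRF7 can falter while IRF3 works.
5. Record "contributes" for defects across several stimuli that re-expression corrects. Reserve "dispensable in fibroblasts" for uniformly normal responses, noting that redundancy remains possible.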